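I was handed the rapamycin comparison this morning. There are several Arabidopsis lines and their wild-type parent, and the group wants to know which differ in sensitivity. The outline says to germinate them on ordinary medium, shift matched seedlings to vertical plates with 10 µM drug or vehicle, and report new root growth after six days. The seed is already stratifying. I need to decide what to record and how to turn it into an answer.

My first concern is that one final length assumes six days of even inhibition. At this dose on agar, the effect can be gone in a day or two, perhaps because rapamycin drops out of solution. If a root were slowed by 45% for two days and then grew normally, I would calculate only 15% overall, and less if roots speed up with age. Gaps between lines would shrink as well.

So I need each day's growth separately. I will put a pen mark behind every tip at transfer and again every 24 hours, checking the agar for deposits on each visit. One scan with a ruler on day six will let me trace all the segments.

The plates should be recently made, kept dark until use and all at 0.1% DMSO. Each line needs replicate vehicle plates of its own, or I could mistake a slow grower for a sensitive one.

My key quantity is the mean segment on drug divided by the mean segment on vehicle, for the same line and the same day. I will plot that by day, with errors based on plates. Cumulative lengths would smear out any recovery.

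I will let a pilot fix one window for all lines. If the ratio creeps back to 1, I expect to use the first 48 hours and list recovery times separately. If it stays down, the plateau or the original endpoint is fine. That could happen, because the evidence for fading is thin, media differ, and FKBP12 overexpressors can remain inhibited.

Then I will model log growth inside the window, include plate, and test the line-by-treatment interaction. The complete curves go in the report.

I also want AZD-8055 alongside, near 0.6 µM, as a lasting TOR block. If only the rapamycin roots rebound, I will suspect the compound. Adding more rapamycin might just add solid. Any claim about TOR sensitivity will need an AZD-8055 series, about 0.03–10 µM, comparing doses that halve growth, though FKBP12 questions will still need rapamycin.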